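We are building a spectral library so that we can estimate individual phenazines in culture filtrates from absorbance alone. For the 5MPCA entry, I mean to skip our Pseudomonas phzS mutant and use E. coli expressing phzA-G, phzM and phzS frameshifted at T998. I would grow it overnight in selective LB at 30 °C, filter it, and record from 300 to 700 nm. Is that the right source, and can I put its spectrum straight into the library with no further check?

Yes, it is the right source, and that recipe gives filtrate containing 5MPCA. You are also right not to assume that the mutant would, since overnight LB supernatant from phzS mutants is nearly devoid of it in one P. aeruginosa strain, if not more.

You do still need a check, because results have not been uniform from one lab to the next. Submit part of the very batch you scan for LC-MS and look for m/z 239.0815. A red filtrate is encouraging but does not identify the compound, and a mistaken reference would distort every later estimate.

Blank against empty-vector filtrate prepared the same way. Even then, you have a crude mixture in which other phenazines may absorb, and its 5MPCA concentration is unknown. It cannot supply a pure spectrum or an extinction coefficient. Keep your present allele too, as simply omitting phzS has not been shown to work.

Confirm the batch, file its scan as a qualitative spectrum of producer filtrate, and obtain your 5MPCA entry from the chromatographically separated, mass-confirmed peak.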